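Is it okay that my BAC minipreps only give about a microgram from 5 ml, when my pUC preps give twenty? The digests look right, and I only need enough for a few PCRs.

Yes, that's fine, and with correct digests you can go straight to your PCRs. BACs are kept at one or two copies per cell, whereas pUC runs to hundreds, so a much lower yield is expected despite their size. A microgram from 5 ml is a good result. Some of that reading may be host DNA or RNA, particularly on a NanoDrop, but that rarely matters for PCR.

About 1 to 10 ng per 25 µl reaction is plenty, with 25 to 30 cycles, so one prep will cover a hundred reactions or more. Make a working dilution at around 1 ng/µl, which also dilutes any salt or ethanol carried over from the prep.

A few habits will keep it working well:

- Keep the stock in TE or 10 mM Tris at 4 °C for use over the next few weeks, and mix by flicking, since vortexing and repeated freezing and thawing break large DNA.
- Include a no-template control, because BAC DNA is a concentrated source of your target and easily contaminates reagents.
- Freeze a glycerol stock of the clone you digested, if you haven't already, so you can always return to a checked source.

You would only need to scale up for something like transfection, where a 200 to 500 ml culture and a large-construct kit would be the usual choice.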